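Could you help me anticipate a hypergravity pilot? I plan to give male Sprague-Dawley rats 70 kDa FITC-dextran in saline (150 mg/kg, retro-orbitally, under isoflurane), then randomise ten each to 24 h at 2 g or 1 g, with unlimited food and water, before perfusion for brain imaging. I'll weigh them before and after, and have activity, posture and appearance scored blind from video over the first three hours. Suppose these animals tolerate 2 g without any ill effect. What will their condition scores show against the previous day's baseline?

Fluorescent dextran is widely used as a vascular tracer in mice, and the method relies on the polymer circulating without provoking a response. Rats do not generally meet that requirement. In most common strains, including Sprague-Dawley, dextran triggers mast cells to release serotonin and histamine on first exposure. This anaphylactoid reaction causes itching, flushing, swelling of the snout, ears and paws, and often hypotension and lethargy.

To matter here, the reaction would have to be visible during the first three hours. A dose of 150 mg/kg of 70 kDa dextran entering the circulation is well within the provoking range, and sparse fluorescein labelling cannot be expected to prevent it. Signs typically begin within minutes to half an hour and subside over several hours, covering the scoring window. Fluid shifts and reduced feeding could also affect weight, although less predictably by 24 hours.

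Isoflurane and the retro-orbital injection could also lower the scores. However, recovery from brief anaesthesia takes roughly minutes, and a clean injection causes little more than local irritation. Neither would explain swollen paws or hours of inactivity.

Condition scores will therefore most likely be clearly worse than baseline in both groups, even though 2 g is harmless. Expect puffy muzzles and feet, scratching, reduced activity and hunched or flattened posture, with severity varying between rats. The 1 g controls should reveal that centrifugation is not the cause, but the reaction could mask modest effects of gravity, and its vascular effects could compromise the brain permeability readout. A non-dextran tracer such as labelled rat albumin is the better choice, checked first against saline in a few rats at 1 g. Giving dextran just before perfusion would spare the condition scores but would leave the vascular problem.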